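Bright specks in a cultured locust neuron can mean that your calcium dye has been packed away. These cells sweep several common dyes into internal compartments, or expel them altogether. The dye then can't follow calcium in the cytosol, and a healthy neuron looks unresponsive.

Now take isolated leaf cells, kept dark overnight. A protein bound for the chloroplast's internal membranes can be made, correctly addressed, and still be left in the surrounding fluid, probably because insertion needs a light-driven proton gradient. You would assign it the wrong home.

The mechanisms differ, but in both cases having a molecule in the cell doesn't put it where it works.

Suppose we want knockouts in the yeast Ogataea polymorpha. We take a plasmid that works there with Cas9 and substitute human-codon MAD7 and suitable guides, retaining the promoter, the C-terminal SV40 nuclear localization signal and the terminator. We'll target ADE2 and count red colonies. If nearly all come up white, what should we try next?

Notice that nothing here confirms arrival. Delivery varies with passenger and cell, and when it fails, we tend to blame the passenger's activity. MAD7 is our dye, or our membrane protein, and the nucleus is where it has to be. White colonies might persuade us to abandon an enzyme that seldom meets the DNA.

We have grounds for suspicion. In another yeast, Komagataella phaffii, SV40 suffices for Cas9, yet MAD7 can edit over ten times better with that host's Set7 signal, though whether it improves import or instead avoids a toxic excess in the nucleus is unknown. Host codon optimization there can wipe out editing.

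So where the microscopist changes dye and the botanist supplies light, we vary the address. We can't assume that Set7 wins in Ogataea. Cross single C-terminal SV40 and Set7 signals with several coding sequences, holding guide and promoter constant. Score 40–70 transformants each, record colony yield, and confirm the best pairing at a second locus.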